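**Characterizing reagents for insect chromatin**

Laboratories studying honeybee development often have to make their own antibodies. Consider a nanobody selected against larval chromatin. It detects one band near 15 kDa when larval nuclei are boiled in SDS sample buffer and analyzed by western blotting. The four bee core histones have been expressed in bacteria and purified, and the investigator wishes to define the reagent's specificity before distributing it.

Customarily, each candidate is run in its own lane and the reactive one is named as the target. This assumes that one chain carries the whole epitope. Yet histones migrate close together and can probably reassociate as SDS is removed. A nanobody restricted to the H2A–H2B dimer may thus detect extract and miss every purified histone, falsely suggesting a modification that bacteria do not make. The remedy is to include natural pairs from the outset.

First, prepare the samples. Use assembled complexes where possible and equimolar mixtures otherwise. Begin with 0.5–1 µg of each histone, adjusting to the histone staining of a reactive extract. Each histone's quantity must be the same alone and in company.

Second, load a 15-well gel. Lanes 1 and 2 take markers and extract. Lanes 3–6 take H2A, H3, H2B and H4, an order that stops spillover from uniting partners. Lanes 8–10 take H2A with H2B, H3 with H4, and all four. Lanes 13–15 take markers, extract and all four. Fill the rest with sample buffer.

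Third, run and transfer exactly as before, because sharper resolution may pull partners apart. Stain with Ponceau and cut down lane 13. Expose the larger piece to nanobody and the smaller to detection reagents only.

Fourth, read the pattern. A histone that reacts alone is sufficient. A pair that reacts when its members do not indicates partner dependence. If all four seem necessary, leave out one at a time.

Finally, confirm in two ways. For an overlay, incubate replicate single-histone strips with soluble partner or buffer, wash and probe, expecting signal only with partner. For ELISA, coat dilutions from about 10 µg/mL of individual histones, dimers, H3–H4 tetramers and nucleosomes. Include an irrelevant nanobody, and verify negative subunits with conventional antibodies. Turn to modifications, variants or other proteins if complexes also fail.

This behavior is documented for one nanobody, and its prevalence is unknown. The tests cannot distinguish contact with both chains from contact with one folded by the other. Partners of very different mobility call for overlay or native assays.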